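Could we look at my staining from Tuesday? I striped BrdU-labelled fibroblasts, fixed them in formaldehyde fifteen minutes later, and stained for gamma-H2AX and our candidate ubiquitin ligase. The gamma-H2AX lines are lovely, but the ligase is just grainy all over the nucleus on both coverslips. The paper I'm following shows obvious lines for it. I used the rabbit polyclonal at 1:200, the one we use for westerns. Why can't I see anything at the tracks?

My best bet is that unbound ligase throughout the nucleus is hiding a small amount at the tracks, since direct formaldehyde fixation preserves both. Your gamma-H2AX lines show that the damage worked. I'd consider these causes, in order:

1. The soluble pool needs washing out. Check whether the paper pre-extracted. Before fixing, try three to five minutes on ice in CSK buffer (10 mM PIPES pH 6.8, 100 mM NaCl, 300 mM sucrose and 3 mM magnesium chloride) with 0.5% Triton X-100. Rinse gently, then fix in 4% formaldehyde for 15 minutes. If the fibroblasts lift, use 0.2% Triton for two minutes.

2. The antibody may not work for immunofluorescence. Recognising denatured protein on a western is no guarantee, and nonspecific polyclonal staining often looks grainy. Stain cells 48 to 72 hours after siRNA, confirming depletion by western. If the grain is unchanged, it is background, and I'd get the paper's exact antibody. If it fades, titrate from 1:100 to 1:1000 overnight at 4 °C, spinning the antibody first to remove aggregates.

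3. Fifteen minutes may be the wrong time. PARP-dependent ligases can come and go within minutes, whereas others build up over an hour. Try about 2, 5, 15 and 60 minutes, noting when each field was striped, as a long run blurs the timing.

4. The dose may be too low. Gamma-H2AX is heavily amplified and shows up at doses that recruit little else. Try modestly higher power, stopping before it becomes pan-nuclear.

For the next run, I'd compare extracted and unextracted coverslips at 5 and 15 minutes, plus the paper's time point, with 53BP1 on a spare as a positive control. Include one stained for the ligase alone, so that gamma-H2AX bleed-through can't fool you. If there are still no lines, image a GFP-tagged ligase live at low expression, which bypasses the antibody and tells you when to fix.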